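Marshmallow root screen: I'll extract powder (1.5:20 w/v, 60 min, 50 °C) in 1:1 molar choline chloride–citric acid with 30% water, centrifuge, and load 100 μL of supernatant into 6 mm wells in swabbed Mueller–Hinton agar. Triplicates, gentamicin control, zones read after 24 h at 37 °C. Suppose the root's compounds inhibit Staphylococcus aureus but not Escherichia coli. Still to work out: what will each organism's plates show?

Well diffusion reports inhibition by anything that spreads from the well, including the solvent. Choline chloride and citric acid are nonvolatile and remain in the supernatant after centrifugation. With 30% water, each 100 μL holds roughly 50 mg of citric acid, or about a quarter of a millimole. That will overwhelm the weak buffering of the surrounding Mueller–Hinton agar, acidifying it well below the growth range of either organism. Metal chelation and osmotic stress add to the effect.

Both S. aureus and E. coli should therefore show clear, probably large zones, even though the root compounds do nothing to E. coli. The S. aureus zone may be no larger than the solvent alone would produce, since the acid could mask the plant's contribution. Gentamicin should inhibit both but cannot identify what caused the extract's zones.

I will add identically heated solvent-only wells to every plate. Only inhibition reproducibly beyond that blank can be credited to the root. To reveal selectivity, I will remove the solvent by solid-phase extraction and retest alongside an equally processed blank.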